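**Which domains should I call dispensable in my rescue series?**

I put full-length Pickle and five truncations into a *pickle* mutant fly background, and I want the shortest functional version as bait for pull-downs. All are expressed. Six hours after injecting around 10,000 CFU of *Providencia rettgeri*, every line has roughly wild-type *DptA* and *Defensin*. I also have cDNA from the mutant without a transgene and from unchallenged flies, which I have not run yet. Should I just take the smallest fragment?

Wait before choosing, because a dead fragment could give exactly those results. Diptericins can be blind to Pickle loss at that dose and time, perhaps because they are already fully induced. *Defensin* has a separate weakness. Pickle represses transcription driven by Relish alone, whereas *Defensin* draws on both Imd and Toll during this infection.

Rerun all the cDNA for *Attacin D*, which is Imd-specific here and can rise above normal infected levels. Normalize to your reference gene and calculate 2^(−ΔΔCt) with infected wild type as the calibrator, keeping the unchallenged samples as baselines.

First confirm that the mutant without a transgene exceeds wild type and that full-length Pickle reverses this. Results vary between labs, so that check is essential. If there is no gap to rescue, try a weaker challenge or another transcript. Otherwise, choose the shortest fragment that lowers *AttD* as well as the full protein does.

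If you switch stimuli, recheck dependence in *Relish* and *spätzle* mutants. With mixed heat-killed *E. coli* and *Micrococcus luteus*, even *AttD* uses both pathways and can miss Pickle loss.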